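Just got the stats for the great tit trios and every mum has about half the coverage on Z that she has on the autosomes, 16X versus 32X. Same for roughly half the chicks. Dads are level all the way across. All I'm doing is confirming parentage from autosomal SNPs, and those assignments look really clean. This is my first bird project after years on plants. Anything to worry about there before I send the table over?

There's nothing to worry about, as that's exactly what you should see in birds. Females are ZW and males are ZZ, so the mums have one copy of Z against two of each autosome, giving 16X versus 32X. The dads have two copies and stay level. The chicks with half coverage on Z are the daughters, and roughly half is the expected share.

Your parentage assignments use autosomal SNPs, so they're unaffected, and you can send the table. The pattern also confirms that none of your mother and father labels are swapped with each other.

You've sexed the chicks for free, too, which is useful because nestlings are hard to sex by eye. I'd add a column for inferred sex, based on Z depth divided by autosomal depth:

- A ratio near 0.5 indicates a female.
- A ratio near 1.0 indicates a male.

If you use Z variants later, call them as haploid in females outside the small pseudoautosomal region. Daughters get their only Z from their father, so treating it as diploid would produce false Mendelian errors.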